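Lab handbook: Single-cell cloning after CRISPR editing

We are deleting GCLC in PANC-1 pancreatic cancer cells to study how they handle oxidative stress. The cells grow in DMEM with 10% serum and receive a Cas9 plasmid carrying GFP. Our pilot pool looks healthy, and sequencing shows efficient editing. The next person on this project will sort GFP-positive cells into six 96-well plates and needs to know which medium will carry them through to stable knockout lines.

1. **Add 3 mM reduced glutathione (GSH) and 100 µM β-mercaptoethanol.** For 50 mL of medium, use 46 mg GSH, freshly dissolved in water, and 91 µL of 55 mM β-mercaptoethanol. You need both, because GSH alone sustains about four days of growth but hardly any colonies.
2. **Do not substitute vitamin E or GSH ethyl ester.** GCLC-null pancreatic cancer cells die largely by apoptosis, which ferroptosis protection misses, and the ester cannot be assumed to refill their GSH.
3. **Supplement from sorting onward, including routine culture.** Isolated knockouts lose the wild-type neighbors that supported them in the pool.
4. **Keep small, late colonies.** Even supplemented knockouts grow slowly.
5. **Confirm clones by sequencing and immunoblotting.** Expect intracellular GSH to remain depleted in this medium.
6. **Check your line, because results differ between labs.** Withdraw the supplements for 96 hours, measuring viability and BODIPY C11 oxidation with and without 10 µM vitamin E. If lipid peroxides rise and vitamin E rescues, add ferroptosis protection.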